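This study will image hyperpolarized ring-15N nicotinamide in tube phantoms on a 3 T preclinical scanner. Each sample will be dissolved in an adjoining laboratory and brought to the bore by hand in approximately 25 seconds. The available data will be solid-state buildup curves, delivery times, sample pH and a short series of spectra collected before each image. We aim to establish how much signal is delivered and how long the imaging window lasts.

Transfer pH will be the primary controlled variable. Although detection takes place in a scanner, the sample still crosses a weak field, where the neutral compound depolarizes in seconds. Predicting delivery from a high-field T1 would therefore greatly overstate it.

The standard medium will be H2O with 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, set to pH 13. Base will be excluded from the concentrate. Runs will enter the main analysis only if the delivered liquid is at pH 12–13, because relaxation keeps slowing far beyond the pKa and weak alkali sacrifices lifetime. Phantoms will be imaged unneutralized, with no transport magnet or protective additive. D2O is omitted because it offers no rescue at neutral pH and can be detrimental in base.

Initial amplitudes will be normalized to solid-state signal. The imaging window will be estimated from 1/T1 = 1/T1obs + ln(cos α)/TR, where α is the flip angle and TR is the pulse spacing.

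Since agreement between sites is incomplete, we will validate this choice locally at pH 7, 9 and 13 with matched delivery times.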